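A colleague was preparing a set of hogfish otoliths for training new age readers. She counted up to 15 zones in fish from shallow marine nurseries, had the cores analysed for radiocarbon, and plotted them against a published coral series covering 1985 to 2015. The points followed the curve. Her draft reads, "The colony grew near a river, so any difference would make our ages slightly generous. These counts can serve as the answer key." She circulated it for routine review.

The key should wait, because its accuracy rests on an unmeasured assumption about the coral. Freshwater can lower Δ14C, yet a colony near a river can still read higher than the region's fish. In that event, the agreement she found would mean that her counts are too low, and trainees would learn to repeat the mistake.

For cores that follow a reference, estimated minus true age is approximately −(reference Δ14C − local known-age Δ14C)/|slope|. On a decline of 2.3‰ a year, an excess of around 5‰ costs around two years, however tidy the curve.

I recommend the following revision.

1. Read why and how the coral was sampled. One colony selected to track runoff, perhaps only in unusual years, may represent the region poorly.
2. Most importantly, obtain a regional series from otolith material of known date. If none exists, analyse 25 to 30 samples from several localities over three decades. Whole age-0 otoliths qualify, as do archived adult edges with capture records, milled roughly 0.2 mm deep along the ridges next to the sulcus.
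3. Fit Δ14C against each sample's formation midpoint and draw 95% prediction intervals. A total width near 13‰ is attainable. Compare the coral's slope and level across the common years.
4. If that series comes from another species, verify that known-age young hogfish fall within it.
5. Check that a channel was milled and cleaned around each core before removal. Calculate its date as capture year − zone count + spawning fraction of the year + half the sampled period in years.
6. Compute the sum of squared residuals from the otolith line for the original ages and for shifts of one, two and three years in both directions.

The key is supported if the unshifted ages fit best. If older ages win, she should look for missed zones. Where neighbouring shifts score almost equally, the key should state that a one-year bias remains possible.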